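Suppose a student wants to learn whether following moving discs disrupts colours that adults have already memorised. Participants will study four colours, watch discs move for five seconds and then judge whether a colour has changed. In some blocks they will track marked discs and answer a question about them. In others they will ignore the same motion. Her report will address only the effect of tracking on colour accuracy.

**1. When does putting tracking inside a memory delay invite a mistaken conclusion?**

It does so when the researcher asks whether each task harms the other. With this sequence, colour memory suffers while tracking often appears unaffected, and that missing cost is weak evidence of independence. A test of mutual interference calls for starting the tasks together, probing them together and then asking one randomly selected question.

**2. Does this student need to alter her sequence?**

No. Her question concerns colours that are already stored, and she will draw no conclusion about what remembering does to tracking. Presenting the colours first and introducing tracking during the delay fits that question directly. She should run the experiment as planned.

**3. How should she analyse and interpret the responses?**

She should compare each participant's colour accuracy in the two kinds of block. The memory cost is logit(accuracy when ignoring motion) minus logit(accuracy when tracking), with logit(p) = ln[p/(1−p)]. She should report individual costs and the group estimate. If the cost is reliably positive, she can conclude that the tracking task disrupts memory for previously stored colours.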